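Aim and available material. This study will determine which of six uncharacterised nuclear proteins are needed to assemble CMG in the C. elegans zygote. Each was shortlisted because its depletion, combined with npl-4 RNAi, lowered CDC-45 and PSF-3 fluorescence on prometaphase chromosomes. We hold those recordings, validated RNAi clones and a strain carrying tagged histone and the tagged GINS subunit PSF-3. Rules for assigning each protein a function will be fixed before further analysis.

We will score PSF-3 on the female pronuclear chromosomes immediately after meiosis II, omitting npl-4 RNAi. The prometaphase recordings will not determine assignments, because activator depletion can also lower mitotic CMG. Cutoffs for decondensation time and chromosome-to-nucleoplasm intensity will come from untreated, cdc-45 RNAi and mcm-10 deletion embryos. Prolonged condensation is expected in both classes. When accompanied by absent PSF-3, it will be classed as assembly failure, subject to normal licensing and nuclear PSF-3. When accompanied by persistent PSF-3, it will be classed as probable activation failure, subject to detecting chromosomal CDC-45.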